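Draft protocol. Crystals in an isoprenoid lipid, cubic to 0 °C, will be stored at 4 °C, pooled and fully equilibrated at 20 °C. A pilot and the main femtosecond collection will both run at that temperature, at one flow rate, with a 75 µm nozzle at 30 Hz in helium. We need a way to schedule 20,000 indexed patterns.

Comments. Storage won't crystallize the lipid, since it stays within its cubic range.

A yield is being carried between runs of a material whose flow depends on temperature. That misleads if the thickness in the beam changes between them. Extruded cold, such lipid probably stiffens, and can form wide lumps that roughly double hits and increase indexed frames despite a lower indexed fraction. This requires different temperatures during extrusion, however, and both your runs are at 20 °C. Simple proportion will do.

1. Record the pilot's indexed frames per collected frame.
2. Divide 20,000 by that fraction, and then by 30, to get seconds.
3. Add the usual time for reloading.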